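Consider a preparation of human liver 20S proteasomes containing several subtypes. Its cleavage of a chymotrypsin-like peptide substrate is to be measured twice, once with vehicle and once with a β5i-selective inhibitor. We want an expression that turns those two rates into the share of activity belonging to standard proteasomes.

Most people would take the lowest PR-957 dose that blocks immunoproteasome and call the surviving fraction, R, standard. But purified human β1–β2–β5i particles need more inhibitor than other β5i subtypes. Rates add, so

R = S + I × u,

where S and I are the standard and β1–β2–β5i activity shares, and u is the latter's uninhibited fraction. In liver, R could therefore exceed S.

Measure u by titrating purified β1–β2–β5i with your peptide. If it exceeds zero, try more inhibitor. Accept a dose only where u is negligible and purified standard proteasome stays fully active.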